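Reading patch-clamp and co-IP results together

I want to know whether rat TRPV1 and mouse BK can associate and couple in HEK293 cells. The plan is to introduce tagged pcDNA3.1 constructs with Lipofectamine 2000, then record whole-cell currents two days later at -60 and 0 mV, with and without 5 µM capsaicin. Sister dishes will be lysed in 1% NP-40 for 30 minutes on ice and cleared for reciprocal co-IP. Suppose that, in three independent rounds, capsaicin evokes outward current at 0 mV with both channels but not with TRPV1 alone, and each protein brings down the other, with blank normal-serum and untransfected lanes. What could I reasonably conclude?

Co-IP was developed around soluble proteins and assumes that unrelated molecules separate on lysis. Membrane channels can instead remain together in incompletely dissolved patches. Thirty minutes in 1% NP-40 followed by clearing is a reasonable extraction for these channels, so leftover membrane is a less likely explanation than association, especially alongside functional coupling. It can preserve bridging proteins, however, so association need not mean direct contact.

Overexpression could also encourage an interaction that is rare at native abundance. That would matter greatly for a claim about sensory neurons, but you are asking whether the channels can associate and couple in HEK293 cells. Transfected cells test exactly that.

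For the recordings, the concern is whether the outward current comes from TRPV1 itself or from capsaicin acting directly on BK. In ordinary solutions, 0 mV is near TRPV1's reversal potential but provides a strong outward drive for potassium, and your TRPV1-only cells show that its contribution is negligible. Substantial direct BK activation is unlikely at 5 µM, a concentration that strongly opens TRPV1, although BK-only cells would formally exclude it.

You could reasonably conclude that rat TRPV1 and mouse BK, coexpressed in HEK293 cells, associate in a complex that survives detergent extraction, and that activating TRPV1 opens BK. Calcium entering through TRPV1 is the likeliest link. Direct binding, whether coupling requires the complex, and occurrence in native tissue remain separate questions, but the answer to yours would be yes.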